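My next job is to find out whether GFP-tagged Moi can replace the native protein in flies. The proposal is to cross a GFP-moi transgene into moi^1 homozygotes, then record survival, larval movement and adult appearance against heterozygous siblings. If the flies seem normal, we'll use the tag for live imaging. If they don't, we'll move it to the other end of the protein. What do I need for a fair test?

I should test the tag within the full moi-dTgs1 genomic fragment, under the tubulin promoter, with dTgs1 intact. One transcript encodes both proteins, and moi^1 cuts dTgs1 in larval brains to about half the heterozygous level. Even untagged Moi, supplied alone, leaves sluggish larvae and roughly one adult in five with wing and ptilinum defects. Under the original proposal, I could blame GFP for a shortage of dTgs1.

1. I'll make tagged and untagged versions of the complete fragment and insert them at the same site. The untagged version is the known rescue, which restores dTgs1, improves movement and greatly reduces adult defects. I'll leave dTgs1 catalytically active in both.

2. I'll cross each into moi^1 homozygotes at equal copy number, raise heterozygotes alongside, and record survival.

3. I'll confirm that my tagged construct also restores dTgs1, blotting 10 to 15 larval brains per sample in three independent experiments. The custom rabbit anti-dTgs1 serum and HRP secondary each go in at 1:5,000, and HRP-conjugated anti-actin at 1:100,000. I'll divide the band near 60 kDa by actin, then by the same ratio in controls.

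4. With genotypes concealed, I'll count third instar contractions per minute on 1% agarose, using 10 to 12 larvae per genotype and ten repeated measurements.

5. I'll score wing expansion and ptilinum retraction before anyone discards malformed adults, since removing them would make a partial rescue look complete.

The deciding comparison is between the tagged and untagged complete constructs. If dTgs1 is low only in the tagged line, I'll sort out that construct's expression before judging the fusion protein. If dTgs1 is restored in both but tagged flies do worse, I'll move the tag. If the two lines match, I'll take GFP-Moi forward to imaging.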